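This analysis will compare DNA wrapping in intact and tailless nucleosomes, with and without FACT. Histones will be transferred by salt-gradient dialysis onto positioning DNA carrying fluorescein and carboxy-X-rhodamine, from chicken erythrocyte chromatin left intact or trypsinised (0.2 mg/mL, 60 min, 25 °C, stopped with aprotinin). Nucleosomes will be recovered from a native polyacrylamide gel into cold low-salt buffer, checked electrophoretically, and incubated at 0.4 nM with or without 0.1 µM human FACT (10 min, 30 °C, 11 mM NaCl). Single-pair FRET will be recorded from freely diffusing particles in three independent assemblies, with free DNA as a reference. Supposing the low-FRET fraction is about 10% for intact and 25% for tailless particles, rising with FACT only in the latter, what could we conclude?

The two dyes transfer energy efficiently only while wrapping holds their DNA segments close together. Each particle crossing the focus gives one brief reading, so the low-FRET fraction measures how many have the labelled region released from its wrapped position. Free DNA shows where a fully open particle falls, and the electrophoretic check shows how much of that signal comes from free DNA in the starting material.

Could recovery from a gel create the difference by disturbing particles or selecting certain shapes? DNA unwraps and rewraps in roughly milliseconds to seconds, whereas electrophoresis and elution take far longer. A band therefore contains particles that have passed through their open and closed states many times, and they settle to the balance set by the assay buffer. Lasting damage would have to affect mainly the tailless sample, despite identical handling in cold, low-salt conditions that favour intact nucleosomes, and also escape a check that reveals free DNA and subnucleosomal particles. That is unlikely. The FACT comparison, moreover, uses portions of the same recovered material. The gel mainly helps, by removing donor chromatin, unassembled DNA and residual protease.

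We will therefore read the fractions directly, treating each of the three assemblies as one replicate and pairing its measurements with and without FACT. If the differences exceed the variation between assemblies, a change from 10% to 25% will mean that removing the tails makes the open population about 2.5 times as large, although most particles remain wrapped. A further rise only in tailless particles will mean that FACT, at a 250-fold molar excess, promotes or stabilises their opening while having no detectable effect on intact ones.

The conclusion will be that the histone tails, taken together, help keep the labelled DNA wrapped and restrain its opening by FACT under these conditions.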